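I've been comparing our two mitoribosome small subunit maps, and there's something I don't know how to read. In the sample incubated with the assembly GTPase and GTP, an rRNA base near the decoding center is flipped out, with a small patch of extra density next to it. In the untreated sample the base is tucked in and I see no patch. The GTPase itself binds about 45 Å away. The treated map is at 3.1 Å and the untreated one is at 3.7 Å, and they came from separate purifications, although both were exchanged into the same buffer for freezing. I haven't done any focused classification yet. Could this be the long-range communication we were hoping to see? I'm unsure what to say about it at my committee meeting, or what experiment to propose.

It could be, but these maps can't yet show that the GTPase causes the flip. I'd check three things first:

- The resolution gap could hide the patch or a partly flipped base. Reconstruct a random treated subset to about 3.7 Å, filter and sharpen both maps alike, and compare local resolution and half-maps.
- The preparations could differ in assembly state or bound molecules. Pool the particles, run focused classification without alignment around the site, and count each sample's contribution to each class. Classify the GTPase site separately, since a flip that tracks occupancy within the treated sample would be your best evidence.
- The patch could be free GTP or GDP stabilizing the flip locally. Without mRNA or tRNA, this region offers stacking surfaces that may hold a nucleotide from the incubation, even after buffer exchange. Compare the patch's size with a nearby rRNA nucleotide, and look for a flat, stacked density with a phosphate tail. If it matches, try fitting GTP first, and if it's ambiguous, leave it unmodeled.

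The experiment to propose is one purification split four ways: buffer, GTP alone, GTPase alone, and both. If microscope time is tight, prioritize GTP alone against both. A flip that needs the protein supports coupling, while one with GTP alone points to direct binding or the preparation. If the base is an A or C, DMS probing could screen these cheaply.

You could tell the committee, "We see a candidate conformational change 45 Å from the GTPase site, and I'm testing whether it depends on factor binding."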